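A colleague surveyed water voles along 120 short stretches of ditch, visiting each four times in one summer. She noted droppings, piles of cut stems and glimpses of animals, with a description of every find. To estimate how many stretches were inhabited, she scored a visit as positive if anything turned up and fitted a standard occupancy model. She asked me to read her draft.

Grade every observation as ambiguous or unambiguous, so that false detections can be estimated. The draft believes every record, which tends to inflate occupancy. Sightings belong in both grades: a clear view confirms a vole, whereas a swimming shape could be a rat.

Then keep a binary history for each sign and grade, and fit y ~ Bernoulli(z·p + (1−z)·f), where z is 1 for an inhabited stretch. Give each history its own true detection probability p and false detection probability f, fixing f at zero for unambiguous records. Confirmed stretches let the model tell these rates apart.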